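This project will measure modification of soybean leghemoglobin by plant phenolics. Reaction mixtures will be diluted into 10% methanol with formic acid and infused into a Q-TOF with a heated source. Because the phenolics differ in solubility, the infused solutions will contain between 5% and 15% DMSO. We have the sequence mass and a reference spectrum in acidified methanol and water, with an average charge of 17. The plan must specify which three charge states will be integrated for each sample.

**Rationale.** Charge states will be chosen at each sample's actual DMSO concentration. Although DMSO becomes enriched in evaporating droplets, these levels can lower the charge of acid-unfolded proteins, by about two to three near 15%. Windows fixed on the reference could therefore make a redistribution of signal look like protein loss. The evidence is limited and mixed across laboratories, and compaction is only a proposed explanation, so our own controls will decide.

**Provisional centre.** For 10–15% DMSO, we will multiply 17 by 0.85–0.9, giving about 14.5–15.3. States 14+ through 16+ will serve until measurements are available.

**Matched control.** We will infuse untreated protein in the exact sample solvent with the final source settings. Acquisition will cover the whole envelope, including the lower charge states that may gain intensity.

**Concentration scan.** A constant protein flow will be merged with DMSO-containing and diluent streams. Their ratio will change in about forty one-second steps spanning 0–15% final DMSO, while total flow, methanol and acid stay constant. We will correct for dilution on merging and for transit delay, so that each spectrum is assigned its true concentration. Lines will be flushed between runs because DMSO lingers.

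**Selection.** At each concentration, we will calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. We will select the three adjacent states with the greatest summed intensity, since the mean need not coincide with the tallest peak. Each sample will be compared with a control at the same DMSO level.

**Conversion.** Windows will be centred at m/z = M/z + 1.007. M will be the average mass without heme, which acid releases, plus the adduct mass for modified forms.

**Acceptance.** Each selection must contain the tallest peak, and a one-charge shift either way must not raise its sum. A final DMSO-free control will test for carryover. If its envelope has moved, we will flush and repeat the affected runs.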